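When does a positive result make the negative beside it trustworthy? At sea, the symbiont Richelia is counted on filters by its orange fluorescence. Within one diatom species it sometimes fluoresces red instead, for unknown reasons, and those hosts look vacant while symbionts in neighbouring species show up clearly.

In genome analysis, routine software finds scattered repeats in abundance and so appears to be doing its job. Meanwhile, long arrays of back-to-back copies can go uncounted, because they fit none of the patterns it seeks. In both fields, a positive vouches only for the kind of target that produced it.

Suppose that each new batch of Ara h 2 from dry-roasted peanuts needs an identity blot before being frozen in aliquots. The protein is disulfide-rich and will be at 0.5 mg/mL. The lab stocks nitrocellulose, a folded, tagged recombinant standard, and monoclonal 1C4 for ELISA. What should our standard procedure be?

This blot also rests on one distinguishing mark, the site that 1C4 binds. The standard is the easily seen case, like the orange symbiont or the scattered repeat, and cannot speak for the peanut batches. Conditions chosen with it alone could fail every good batch.

Which conditions work has to be learned from the antibody itself. Although 1C4 detects the recombinant either way, it can give no signal with natural Ara h 2 from roasted peanuts unless the sample is reduced. The mechanism has not been established. Do not omit reductant on account of the fold or the ELISA.

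1. Make 4× buffer with 200 mM Tris at pH 6.8, 300 mM DTT, 4% SDS, 40% glycerol and a trace of bromophenol blue.
2. Add one volume to three of sample, and heat at 95 °C for 10 minutes.
3. Load 2 µg per lane on two gels, one for Coomassie and one for transfer.
4. Probe with 1C4 at 1:1,000, then alkaline phosphatase anti-mouse at 1:5,000, and develop with BCIP/NBT.
5. Judge identity by two bands near 16–18 kDa in the reduced peanut lane.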